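A kinase assay is meant to reveal whether attaching phosphate activates a protein. However, protein produced in bacteria may come already phosphorylated, probably by the host, so the kinase seems unnecessary until that phosphate is taken off. In general, a treatment is undervalued when the starting material has had it already.

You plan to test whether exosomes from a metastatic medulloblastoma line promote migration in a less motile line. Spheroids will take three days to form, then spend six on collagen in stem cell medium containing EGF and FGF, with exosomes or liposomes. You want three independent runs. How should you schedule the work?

Start from the fact that the recipients can make what you are adding, which may leave little response to measure.

| Kinase assay | Migration assay |
|---|---|
| Added kinase | Donor exosomes |
| Host phosphorylation | Own exosomes and growth factors |
| Removing phosphate once | Inhibiting secretion continuously |

Three runs could simply repeat one false negative. This is a risk in paediatric glioma, and only a suspicion in medulloblastoma, so schedule suppression and add-back to check it.

- Before the runs, titrate GW4869 around 10–20 µM. Proceed only with a dose that reduces vesicle release and preserves viability for six days.
- In every run, test liposomes and exosomes (10 µg/mL protein every 48 hours) with both inhibitor and matched DMSO, and ask whether exosomes restore inhibited migration.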